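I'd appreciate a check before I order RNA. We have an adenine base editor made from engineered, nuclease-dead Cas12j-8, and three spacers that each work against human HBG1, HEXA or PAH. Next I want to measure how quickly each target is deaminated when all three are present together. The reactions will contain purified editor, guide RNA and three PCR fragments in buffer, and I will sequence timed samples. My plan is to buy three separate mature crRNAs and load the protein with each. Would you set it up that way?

A rate measured hastily with one joined transcript could confuse poor use of an uncut guide with slow deamination of its target. Your three separate crRNAs avoid that, so order them.

Supplying guides already separated can be unnecessary when this editor is expressed in HEK293T cells. There, a plain repeat-spacer array can support editing about as well as single guides, although how its guides become functional is unknown. Your reactions contain only purified components. Under those conditions Cas12j depends on its RuvC site to process an array, your protein has that site inactivated, and no cellular enzymes are present. The conventional setup is the right one.

1. Order each crRNA in its mature form, with the repeat and spacer that you have validated. Check that each is intact on a denaturing gel.
2. Load the editor with each crRNA in a separate tube, using the same slight molar excess of RNA and the same incubation. This keeps the guides from competing during loading.
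3. Combine the three complexes in equal amounts, and start the reaction by adding an equimolar mixture of the fragments. Keep each complex in excess over its target.
4. Run each complex alone at the concentration it has in the mixture. Include controls without guide and without editor, and repeat the series with independently assembled complexes.
5. Withdraw samples from time zero through to the plateau, stop them all in the same way, and purify the DNA.
6. Amplify with a polymerase that tolerates inosine, sequence, and calculate the fraction of reads with G at each target A, subtracting the background without editor.
7. Where the curve supports it, fit edited fraction = plateau × (1 − exp(−kt)). For each target, divide k in the mixture by k alone. A ratio near one means that the other complexes have little effect on its rate.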